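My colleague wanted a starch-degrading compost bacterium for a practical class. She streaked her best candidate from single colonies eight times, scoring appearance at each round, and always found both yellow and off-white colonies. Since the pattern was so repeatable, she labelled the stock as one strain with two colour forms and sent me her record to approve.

The label is premature. Two organisms that cling together can seed every colony she picks, however often she restreaks. She should vortex a colony at full speed for five minutes in buffer containing sodium deoxycholate, plate dilutions, incubate for at least a week, and see whether each colour breeds true. Support for this treatment is limited and comes from nodule bacteria, so she should try several weak concentrations beside a detergent-free control and confirm that both types survive. Stable lines with different DNA fingerprints are separate strains. Meanwhile, the label should read "purity unresolved."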